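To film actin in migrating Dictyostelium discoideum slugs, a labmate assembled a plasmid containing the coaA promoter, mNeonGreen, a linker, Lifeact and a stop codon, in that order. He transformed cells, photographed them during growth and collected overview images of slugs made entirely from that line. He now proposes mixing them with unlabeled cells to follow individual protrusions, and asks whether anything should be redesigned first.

He can go ahead with this design. Fading in slugs is a concern when mNeonGreen's own C-terminus is free, as it is when the protein stands alone or ends a fusion. Here the linker and Lifeact follow it, which is already the preferred arrangement, so there is no reason to reorder it or switch to Achilles. Because results vary among laboratories, he should confirm in his existing overviews that labeling is widespread and free of aggregates. He can then dilute the line and film as planned.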